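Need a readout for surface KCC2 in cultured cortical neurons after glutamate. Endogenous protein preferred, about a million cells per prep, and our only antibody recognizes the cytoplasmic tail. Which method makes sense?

I'd use surface biotinylation followed by a KCC2 western blot. It works on endogenous protein, your tail antibody is fine because detection follows lysis, and a million neurons per condition is usually enough.

1. Use mature cultures, ideally DIV 14 to 21. Try 20 to 50 µM glutamate for 10 to 30 minutes alongside vehicle, checking viability in sister wells.
2. Rinse with ice-cold PBS containing calcium and magnesium, then label with freshly dissolved sulfo-NHS-SS-biotin at 0.5 to 1 mg/mL for 20 to 30 minutes on ice.
3. Quench twice for five minutes with cold 100 mM glycine in PBS.
4. Lyse in about 200 µL RIPA with protease inhibitors and EDTA, without reducing agent. Clear the lysate and save 10% as input.
5. Rotate equal amounts of protein, around 100 µg, with 50 µL NeutrAvidin slurry for two hours to overnight at 4°C. Wash four times.
6. Elute in sample buffer with 50 to 100 mM DTT for 30 minutes at 37°C. Avoid boiling, which aggregates KCC2.
7. Quantify monomer and dimer together within the linear range, reporting surface, total and their ratio from at least three independent cultures.

Include a no-biotin sample and probe for a cytosolic protein such as GAPDH, since damaged neurons admit the reagent. Transferrin receptor is a useful recovery control, provided it stays steady with your treatment.

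Glutamate also triggers calpain cleavage of the KCC2 C-terminus, so losing your epitope can look like internalization. If total KCC2 falls, repeat with a calpain inhibitor such as MDL-28170, at about 20 µM from 30 minutes before treatment.

If the signal is weak, pool two wells. To measure internalization itself, label first, stimulate at 37°C, then strip the remaining surface biotin with glutathione. Imaging extracellularly tagged KCC2 is better for resolving dendrites or fast kinetics, but usually means overexpression.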